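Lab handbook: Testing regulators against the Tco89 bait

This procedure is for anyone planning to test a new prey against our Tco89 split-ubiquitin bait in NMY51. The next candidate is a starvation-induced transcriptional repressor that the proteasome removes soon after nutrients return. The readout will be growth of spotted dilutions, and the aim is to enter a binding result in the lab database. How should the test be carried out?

1. Treat an ordinary-plate negative as provisional. Such plates miss Tco89 with Rts3, probably through prey degradation.
2. Retest on selective and growth-control SD with 75 µM MG-132, 0.5% DMSO and 0.003% SDS for three days at 30°C. This whole mixture reveals the Rts3 signal, but needs checking for each new prey.
3. Include plain plates, plates with only DMSO and SDS, and a negative control prey, to expose additive effects and background.
4. Immunoblot both fusions, because a negative means little unless the prey level rises.
5. Enter the result together with these controls.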